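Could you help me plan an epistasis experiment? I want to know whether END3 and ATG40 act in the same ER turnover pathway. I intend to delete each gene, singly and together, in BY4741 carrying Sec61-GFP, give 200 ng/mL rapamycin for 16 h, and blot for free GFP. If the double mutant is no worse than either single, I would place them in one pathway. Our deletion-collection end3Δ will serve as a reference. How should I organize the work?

Test survival before making the double mutant. Fresh end3Δ cells are too damaged to analyze after 16 h in rapamycin, so two equally faint bands could simply mean two dying cultures. The library strain looks much healthier, probably through a suppressor, though that contrast is unquantified and involves one library strain.

Make two independent knockouts and count dead cells beside the parent after 3 and 16 h in rapamycin. If they survive, run your blots.

If they die, put auxin degrons on both End3 and Pan1. Pretreat with 250 μM auxin (IAA) for 90 min, add rapamycin, and score Atg40-Atg11 colocalization at 3 h. Include vehicle, pre-rapamycin and IAA-treated wild-type controls, and confirm that the cells are alive. Depletion prevents the normal rise, which links the pair to an early Atg40 step.

That readout needs Atg40, so it cannot test your double mutant. For epistasis, combine atg40Δ with myo5Δ, a milder contact-site mutant that tolerates 16 h, and check the combination's survival. Report that result as a test of the pathway, without claiming epistasis for END3 itself.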